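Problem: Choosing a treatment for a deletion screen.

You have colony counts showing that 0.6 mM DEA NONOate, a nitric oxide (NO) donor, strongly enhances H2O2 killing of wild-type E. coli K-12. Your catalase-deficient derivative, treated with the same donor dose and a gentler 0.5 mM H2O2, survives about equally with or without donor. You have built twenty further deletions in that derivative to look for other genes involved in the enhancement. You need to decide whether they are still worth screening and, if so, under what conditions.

These counts arise from competing effects of NO. About 0.03 mM donor fully blocks respiration, promoting iron reduction and Fenton damage. Higher doses inhibit catalase but also protect against H2O2. Without catalase, the extra donor brings protection that can cancel the respiratory effect, so screening at 0.6 mM could miss the genes you want.

Keep the deletions, and lower the donor first.

1. Retest the catalase-deficient parent with 0.06 mM donor and 0.5 mM H2O2, including untreated and single-agent controls. Add 0.15 and 0.6 mM donor for comparison.
2. From surviving fractions S, calculate I = log10[S(both) / (S(donor) × S(H2O2))].
3. Screen at a dose where I is reproducibly negative, looking for deletions that move it toward zero. Include a flavin reductase (fre) deletion, which should nearly abolish sensitization.

These doses suit 45-minute treatments of exponential cultures in LB at pH 8 and 37 °C. They rest on one strain background and medium, so elsewhere, find the lowest dose that stops oxygen consumption and test up to fivefold higher.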